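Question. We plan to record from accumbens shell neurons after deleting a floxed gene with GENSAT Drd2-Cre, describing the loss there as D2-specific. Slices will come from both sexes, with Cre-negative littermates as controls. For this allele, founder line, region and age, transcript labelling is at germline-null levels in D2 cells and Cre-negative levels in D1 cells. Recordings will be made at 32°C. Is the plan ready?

Model answer. The claim rests on one marker confining a manipulation to one cell type. Used beyond their validation, markers can take in other populations, whose properties are then credited to the target. GENSAT Drd1-Cre, for example, can remove a floxed gene's mRNA from most shell D2 neurons as well.

That mistake requires a supposedly spared population whose expression is only assumed. Here it is known, under the very conditions proposed. D1 cells match Cre-negative tissue, so they keep the transcript, and D2 cells match the null, so any residual labelling is background. The recordings can proceed, and the loss in the shell can be called D2-specific.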